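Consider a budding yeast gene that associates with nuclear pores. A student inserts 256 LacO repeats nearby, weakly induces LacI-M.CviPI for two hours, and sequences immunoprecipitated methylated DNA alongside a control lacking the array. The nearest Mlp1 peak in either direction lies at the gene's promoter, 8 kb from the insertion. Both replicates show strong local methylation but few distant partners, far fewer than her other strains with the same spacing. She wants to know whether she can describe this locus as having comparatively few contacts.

She can. A low count is suspect when the array lies within about 3 kb of a pore attachment site, where tethering probably keeps the enzyme from reaching distant DNA. Her array is 8 kb from the nearest site, within the working range for broad discovery, and her comparison strains match it. No new insertion is needed.

She should call gains over the control as usual, count those beyond 30 kb or on other chromosomes, and report that this locus has comparatively few detectable partners, giving the 8 kb spacing with the count.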